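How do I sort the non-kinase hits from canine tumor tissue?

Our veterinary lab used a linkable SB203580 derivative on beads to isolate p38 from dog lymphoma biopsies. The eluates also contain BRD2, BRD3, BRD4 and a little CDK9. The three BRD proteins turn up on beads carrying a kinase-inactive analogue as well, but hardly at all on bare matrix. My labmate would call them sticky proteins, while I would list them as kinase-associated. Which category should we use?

For now, use a third category: "putative direct binder, probably through its bromodomains; indirect capture not excluded." Chemically varied kinase inhibitors can fit the acetyl-lysine pockets of these proteins, whether or not they carry an obvious mimic. Both of your proposed labels could bury real targets.

Start with the ligand's record. Linkable SB203580 is known to enrich all three proteins. That is enrichment evidence only, so you will need to test binding in your dog samples.

Next, consider which family members came down. BRD4 recruits CDK9-cyclin T through a C-terminal motif that BRD2 and BRD3 do not have, so finding CDK9 does not explain the trio. Indirect capture would be a good explanation if BRD4 came with CDK9 and cyclin T while the other two were detectable in the lysate but unenriched.

Take bare matrix as your background. A change that abolishes kinase binding can leave bromodomain binding intact, so the analogue cannot define stickiness.

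To test the label, split the lysate and titrate three competitors separately: free ligand, a BET bromodomain inhibitor, and either MgATP or a selective inhibitor of the suspected partner kinase. The first establishes specificity only, since a displaced kinase takes its partners along. Proteins that are removed by the BET inhibitor but stay when the kinase goes are probably bound directly. Those that follow the kinase's curve under kinase-selective competition are probably passengers.

For affinity, apply the vehicle sample's flow-through to fresh beads, which lets you correct for depletion. For each protein, apparent Kd = free-ligand EC50 × (second pulldown intensity / first pulldown intensity).

Finally, locate the site with pocket mutants. Human BRD4 Y97A and Y390A disrupt the first and second bromodomains respectively, so align the canine protein to find the equivalent residues. If your validation beads engage both domains, expect a competitor that prefers one to look misleadingly weak.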